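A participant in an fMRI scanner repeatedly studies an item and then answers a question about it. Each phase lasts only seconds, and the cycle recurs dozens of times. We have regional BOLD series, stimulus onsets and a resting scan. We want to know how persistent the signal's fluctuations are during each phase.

A hasty comparison with the whole run would credit cognition with a rise caused by processing. One phase supplies too few samples, so we must join equal, onset-locked segments. Cumulatively summing the demeaned result and quadratically detrending windows of size s leaves a root-mean-square residual F(s) ∝ s^H at small scales.

But joining changes the signal and generally lifts H toward that of segmented rest. The reference therefore needs cutting too, so shuffle equally long resting segments and match total length. Compare phases with each other and this reference, region by region. The rise's cause is untested, so measure its size yourself.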